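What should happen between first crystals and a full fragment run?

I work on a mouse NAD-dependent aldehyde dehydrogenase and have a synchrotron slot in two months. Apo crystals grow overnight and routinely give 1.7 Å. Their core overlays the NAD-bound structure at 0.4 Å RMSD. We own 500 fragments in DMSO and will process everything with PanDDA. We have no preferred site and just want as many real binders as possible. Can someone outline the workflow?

Use those two months to get crystals with NAD bound. PanDDA detects density that differs from the average across crystals. If the loops that hold NAD wander in its absence, false events can far outnumber real ones. Neither 1.7 Å data nor a good core overlay excludes this. You give up one pocket, but compounds binding a ubiquitous cofactor's site are likely to be unselective anyway.

1. Examine the cofactor region in both structures for missing residues, poor density and high B-factors. If NAD improves the order, or you cannot tell, use holo crystals.
2. Saturate the protein before setting drops. Start with 5 mM NAD, in ample excess over subunits. Estimate occupancy as L/(L + Kd), with L the free NAD in the drop, and aim above 95%. Waiting 15–30 minutes on ice is an optional precaution.
3. Add no substrate or inhibitor, as these would block sites you want to explore.
4. Run a mock soak matching your intended conditions. One starting point for real soaks is 100 mM fragment and 10% DMSO for 24 hours, if the crystals tolerate it. Check NAD density and loop order afterward, and put NAD in the soak if occupancy drops.
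5. Process about 40 solvent-only crystals with a handful of fragment soaks. Events that keep appearing on the same loops, particularly in controls, signal heterogeneity. Complete the ground-state model, including partly ordered termini, and change the protein state if they remain.
6. In the full screen, examine unexplained density next to convincing ligands. A fragment can stabilize a real alternative conformation.

Apo remains reasonable if you later target the NAD pocket or its own pilot is clean, and clustering datasets by conformation may then help. The evidence behind this advice is slim, so rely on your pilot and don't budget for a specific hit rate. Treat weak hits seen only in event maps cautiously, and test inhibition separately.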